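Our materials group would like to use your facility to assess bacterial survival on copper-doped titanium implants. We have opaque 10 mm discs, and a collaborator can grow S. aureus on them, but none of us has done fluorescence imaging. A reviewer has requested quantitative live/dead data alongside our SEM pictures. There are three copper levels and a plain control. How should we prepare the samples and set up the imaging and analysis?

I'd use SYTO 9/PI staining with confocal imaging. Start with three discs per material in each of three independent cultures, plus alcohol-killed, single-stain and sterile-disc controls.

Rinse gently in saline, stain for 15 minutes in darkness (typically 5 µM SYTO 9 and 30 µM PI), and image promptly, wet and unfixed. Use an upright water-dipping objective, or invert discs onto thin spacers in glass-bottom dishes. Collect five preselected stacks per disc at 40x to 63x, exciting sequentially at 488 and 561 nm with fixed settings.

Measure total biovolume and the PI-positive fraction in BiofilmQ, averaging per disc. Unless extracellular PI staining is substantial, report that fraction as minimum damage, since apparently empty cells can lack PI yet keep a green SYTO 9 rim. This varies between setups, so check each material at your highest resolution and count hollow rings as damaged. Confirm survival by sonicating and plating parallel discs, since copper can distort staining and damaged cells can look normal in SEM.

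Book a short pilot first, including killed cells on your highest copper level, and confirm biosafety level 2 arrangements.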